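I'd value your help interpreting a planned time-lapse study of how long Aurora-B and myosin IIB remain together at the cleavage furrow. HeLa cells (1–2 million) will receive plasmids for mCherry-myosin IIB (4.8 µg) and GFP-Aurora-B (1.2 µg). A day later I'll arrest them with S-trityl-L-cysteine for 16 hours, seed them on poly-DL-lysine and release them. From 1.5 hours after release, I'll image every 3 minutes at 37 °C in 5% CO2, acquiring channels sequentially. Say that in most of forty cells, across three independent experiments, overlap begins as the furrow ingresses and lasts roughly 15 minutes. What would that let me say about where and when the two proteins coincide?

Let's ask how our cells differ from the untouched ones we want to describe. They express tagged proteins, and excess Aurora-B can spill into the cytoplasm while excess myosin can aggregate. To invent this result, though, the tags would have to produce a localised overlap timed to ingression in most cells. Native myosin II already occupies the furrow, and native Aurora-B the midzone and equatorial cortex, so that is unlikely in normally dividing cells.

Our cells have also been arrested. The drug is reversible, however, and cells that furrow have rebuilt a spindle and entered anaphase. Since we time the overlap from ingression, variable recovery largely drops out.

Finally, our two channels are recorded at different moments. A furrow advancing at roughly a micrometre per minute moves only tens of nanometres in a few seconds, which is below our resolution.

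We can therefore say that, in most of these released HeLa cells, tagged Aurora-B and myosin IIB coincide at the furrow from ingression for about 15 minutes, give or take a 3-minute frame. That means they share a region at optical resolution, a few hundred nanometres laterally, and it does not by itself establish binding or phosphorylation.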